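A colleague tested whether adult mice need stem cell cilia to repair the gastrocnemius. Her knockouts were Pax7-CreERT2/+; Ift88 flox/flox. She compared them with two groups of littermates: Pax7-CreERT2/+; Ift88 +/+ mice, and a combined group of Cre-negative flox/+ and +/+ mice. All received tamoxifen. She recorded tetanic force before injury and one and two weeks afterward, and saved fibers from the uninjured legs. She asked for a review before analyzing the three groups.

Her grouping is sound. Combining flox/+ with +/+ mice causes trouble when Cre has removed the floxed copy. Adult muscle stem cells left with one Ift88 allele can be less often ciliated and can repair muscle less well, although the size of that deficit is poorly established. Such animals lower the control mean and make a knockout look milder.

Her flox/+ mice, however, have no Cre. Both copies remain functional, so she can keep them with the Cre-negative +/+ mice. That combined group cannot account for effects of the driver itself, but her Cre-positive +/+ group does. She should proceed as usual.

1. Match each force record to the animal's genotype and tamoxifen record, keeping the three planned groups.
2. Divide each mouse's day 7 and day 14 force by its own force before injury.
3. At each time, subtract the knockout mean from the Cre-positive +/+ mean, and report the difference with a confidence interval. This is the effect of deletion. The knockouts' drop from baseline is not enough, because normal muscle may also still be recovering.
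4. Compare the Cre-positive +/+ mice with the combined Cre-negative group to see whether carrying the driver affects recovery.
5. Stain the saved fibers for PAX7 to find stem cells, FOP to find the ciliary base and detyrosinated tubulin to show the shaft. Count a cilium only when a shaft is present, since FOP remains after cilia are lost.
6. Score about 20 fibers from each of at least four mice per genotype, recording cilia as absent, under 1 µm or longer. Compare percentages with the mouse as the unit.

She has no need to discard the flox/+ animals or to correct the effect for their presence.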